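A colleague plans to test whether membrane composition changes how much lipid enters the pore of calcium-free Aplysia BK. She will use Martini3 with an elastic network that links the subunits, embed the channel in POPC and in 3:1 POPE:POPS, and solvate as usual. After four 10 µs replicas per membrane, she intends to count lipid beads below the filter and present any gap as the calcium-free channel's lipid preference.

Add a water-excluded run for each membrane, and keep the planned runs as controls. This pore usually dewets atomistically, but in her model it stays wet and admits only a few lipid beads, mostly headgroups. POPC will enter more than the mixture. Excluding water sharply raises entry and practically erases that gap, so her plan would generalise a wet-pore result.

Her best bet for representing the dewetted state is to delete the cavity water and keep it out with V = ½k(R − r)² for r < R, and zero beyond. Here r is a water bead's distance from the centre of a pore-lining backbone ring. She should start at R = 1.1 nm and tune R and k until only the cavity stays dry. Because the sphere is fixed, both conditions need backbone restraints, at 1000 kJ/mol/nm² for equilibration and 1 kJ/mol/nm² for production, plus an alignment check.

Forced drying may hide a preference that natural dewetting would keep. She should therefore report the wet and dry composition effects separately, each with replica error bars.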